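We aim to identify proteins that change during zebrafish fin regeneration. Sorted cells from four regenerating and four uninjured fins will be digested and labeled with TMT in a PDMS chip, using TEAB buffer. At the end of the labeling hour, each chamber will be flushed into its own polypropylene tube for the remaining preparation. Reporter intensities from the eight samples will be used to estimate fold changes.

Hydroxylamine followed by formic acid can cause bubbling and darkened channels when both are added inside PDMS, which would call for an hour-long Tris quench. Our peptides will already be in tubes, so neither reagent will touch the chip and the standard procedure applies. We will add 5% hydroxylamine to approximately 0.3% final, mix, and leave each tube for 15 minutes at room temperature. We will then acidify with formic acid, combine the eight samples and desalt on C18 before acquiring the reporter data.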